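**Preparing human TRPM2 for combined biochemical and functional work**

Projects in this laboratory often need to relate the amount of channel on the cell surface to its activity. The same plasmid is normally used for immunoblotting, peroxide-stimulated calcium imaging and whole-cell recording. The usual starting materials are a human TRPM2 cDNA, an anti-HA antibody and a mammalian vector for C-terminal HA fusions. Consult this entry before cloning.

1. Count the vector's HA repeats. Fusing three to this channel's C-terminus all but abolishes peroxide responses and greatly weakens ADP-ribose currents.
2. Join the last channel codon in frame to one HA copy, and place a stop immediately after it. This is the decisive step, because the shorter tag largely restores activity.
3. Sequence across the junction and stop, so that you know any remaining repeats are untranslated.
4. Challenge tagged, untagged and mock cells with 10 mM H2O2 during Fura-2 imaging. Blots cannot replace this test, since even the triple-tagged protein appears at the surface at its predicted size.
5. Patch all three groups with 0.2 and 0.6 mM ADP-ribose at equal pipette calcium, and divide peak current by capacitance. Recording evidence for single HA is sparse, so wild-type behavior cannot be assumed.
6. Verify HA detection after biotinylation. Improve faint bands through loading or blot conditions, because extra repeats risk bringing back the defect.
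7. Validate other orthologues separately with both stimuli. In sea anemone TRPM2, triple HA preserves ADP-ribose currents and creates a peroxide response that is normally absent.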